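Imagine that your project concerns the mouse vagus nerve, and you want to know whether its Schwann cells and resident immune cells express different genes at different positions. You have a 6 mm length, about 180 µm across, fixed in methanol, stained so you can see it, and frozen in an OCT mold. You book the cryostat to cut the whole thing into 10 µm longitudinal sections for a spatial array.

Now, how level is that nerve? Tip it by one degree and one end rises about 100 microns, more than half its width. Subtract that rise from the diameter, divide by section thickness, and you have seven or eight end-to-end sections where you expected eighteen. You can line up the block face beautifully and still have that slope inside.

So let the blade make you a table, and put the nerve on it. Freeze some OCT on the chuck and cut until it's flat. Lock the head and mark which way the chuck faces, because your table is only true in that position. Take the nerve out of its block, cold, and clean away the old medium. Lay every part of it against the table, add a little chilled OCT, and freeze before the table can melt. Retract, reseat at your mark, let the temperature recover, and cut.

Does the extra handling hurt RNA? It doesn't appear to in fixed worms, but that is thin support for nerves. Measure RNA integrity both ways on practice tissue first.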